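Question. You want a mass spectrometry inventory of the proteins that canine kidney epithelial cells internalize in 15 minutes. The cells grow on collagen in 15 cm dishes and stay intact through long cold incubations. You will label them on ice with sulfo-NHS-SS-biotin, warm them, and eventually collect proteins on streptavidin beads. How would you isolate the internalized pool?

Model answer. The wanted molecules are probably a small minority, carrying the same tag as all the rest. Whenever a minority is isolated by erasing the majority, even a slight failure of erasure can supply much of what remains.

Here the eraser would be MesNa, which cleaves exposed biotin. The beads would collect whatever it missed, so stationary proteins could be listed as cargo. If 2% of a protein enters and 2% of its surface label survives, half its signal is false. HeLa residuals vary between labs, from under 0.1% to about 2%, so in kidney cells this is a suspicion to test.

I would strip three times with fresh, cold 300 mM MesNa and quench with iodoacetamide. Taking unstripped cells as the total, I would measure the residual in never-warmed, stripped cells, and uptake in warmed, stripped cells minus that background.

If the residual were substantial beside uptake, I would mask it on intact cells with 25–50 µg/mL free streptavidin for 30 minutes on ice. This should bring never-warmed cells down to unlabeled levels while sparing intracellular staining. Five washes would precede lysis, lest spare streptavidin mask the cargo too. Finally, I would process a never-warmed control identically and subtract its peak areas peptide by peptide.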